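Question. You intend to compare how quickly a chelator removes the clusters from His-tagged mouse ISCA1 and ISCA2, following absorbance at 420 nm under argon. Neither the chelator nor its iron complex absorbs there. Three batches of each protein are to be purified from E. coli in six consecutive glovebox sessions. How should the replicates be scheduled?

Model answer. Optical interference, the obvious objection, is excluded by the chelator's stated properties. The weakness is that two different proteins receive one preparation method. Identical treatment need not be equally benign, and replication merely repeats any selective damage.

ISCA2 purifies well anaerobically, but ISCA1 can precipitate, although it can remain soluble and nearly fully loaded in air. Three sessions might be wasted, or settling aggregates mistaken for rapid cluster loss. The cause is unknown, and results conflict between laboratories.

Schedule a pilot before any replicates, purifying one ISCA1 pellet half in air and half anaerobically, in identical buffers. Compare spectra first, because a loaded protein may still have been altered by air. Different spectra favour the glovebox, while matching spectra leave the choice to soluble cluster yield. Success in air alone calls for an independent check of cluster type, such as whole-cell Mössbauer spectroscopy. Then alternate batches of the two proteins, each purified by its own route, and assay all six under argon.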